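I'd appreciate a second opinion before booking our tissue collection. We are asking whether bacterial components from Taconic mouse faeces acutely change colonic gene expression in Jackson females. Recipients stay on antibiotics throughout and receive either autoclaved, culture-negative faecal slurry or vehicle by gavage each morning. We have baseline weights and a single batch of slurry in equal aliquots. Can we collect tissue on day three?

Go ahead with daily gavage and collect on day three. That schedule causes trouble when a living donor community must establish first, which takes about a week after gavage and about a day when Jackson recipients live with Taconic donors. Your slurry is autoclaved, so nothing in it has to establish, and exposure begins with the first dose.

Give equal doses, handle the vehicle group identically and collect tissue at a fixed interval after the last gavage. Compare expression between groups, accounting for cage, and interpret differences as responses to heat-treated faecal material.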